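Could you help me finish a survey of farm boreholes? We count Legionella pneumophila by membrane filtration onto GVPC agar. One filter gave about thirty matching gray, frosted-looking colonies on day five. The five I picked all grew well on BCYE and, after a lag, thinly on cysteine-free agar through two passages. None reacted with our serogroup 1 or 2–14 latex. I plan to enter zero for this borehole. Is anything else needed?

Replace that zero with "presumptive L. pneumophila." Some environmental strains look typical, keep growing feebly without cysteine, and are also latex-negative. Those traits belong to the organism, so both checks can mislead after filtration too.

Skip further passages and test your five picks by mip qPCR or duplicate MALDI-MS, requiring at least one score above 2.00. If either identifies L. pneumophila, calculate the count as usual and report the cysteine result alongside it. An unidentified spectrum is inconclusive. These strains are poorly documented, so keep the entry presumptive until you have an identification.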